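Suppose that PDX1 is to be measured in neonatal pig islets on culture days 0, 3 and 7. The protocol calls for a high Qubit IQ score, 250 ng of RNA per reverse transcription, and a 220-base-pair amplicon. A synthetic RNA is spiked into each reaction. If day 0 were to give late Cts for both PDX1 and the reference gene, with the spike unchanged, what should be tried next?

Inhibitors are the usual suspects, but they would delay the spike too. Notice instead that the template's soundness rests wholly on a surrogate measurement. When a surrogate overlooks a fault, troubleshooting goes astray, because the true cause has already been crossed off.

Here the surrogate is dye binding, and the fault is likely to be fragmentation, probably by RNase from acinar cells lingering after isolation. Trusting the score, a worker might add more RNA, obtain a usable Ct, and report a rise in PDX1 that reflects better preservation on later days.

Qubit IQ can approve severely degraded RNA, although the evidence comes from few samples. For these islets, assume degradation on days 0 and 1, when an RNA integrity number (RIN) near 2 or 3 is usual. The next move is to run the remaining RNA on a Bioanalyzer and plot raw reference-gene Ct against RIN at equal input. If breakage is responsible, late Cts should cluster at low RIN. With perfect efficiency, a five-cycle delay means 32 times less amplifiable template. Exclude samples below RIN 5, and require similar integrity among the rest. If day 0 fails but is indispensable, use shorter amplicons and label its results exploratory.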